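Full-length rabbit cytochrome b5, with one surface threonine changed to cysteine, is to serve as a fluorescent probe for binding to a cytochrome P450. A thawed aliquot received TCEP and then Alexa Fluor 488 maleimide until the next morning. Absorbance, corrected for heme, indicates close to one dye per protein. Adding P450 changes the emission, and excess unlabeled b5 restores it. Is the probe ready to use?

Write the measured ratio as C + A, the dyes per protein on cysteine and on amines. C cannot exceed the fraction of cysteines reduced, which TCEP-resistant dimers can keep near zero. A grows overnight regardless. The sum therefore cannot identify C, and neither can competition, since lysine-labeled b5 also binds.

To raise C, treat fresh protein with about 10 mM DTT until nonreducing SDS-PAGE shows essentially only monomer, then desalt. To limit A, label at once for just two hours with fivefold dye. Finally, distinguish the terms by tandem mass spectrometry of tryptic peptides.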